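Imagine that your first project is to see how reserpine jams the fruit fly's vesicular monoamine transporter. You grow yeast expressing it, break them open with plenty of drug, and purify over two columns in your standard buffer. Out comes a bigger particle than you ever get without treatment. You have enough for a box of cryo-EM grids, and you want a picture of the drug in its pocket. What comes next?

The customary answer is to freeze, trusting reserpine never to let go, and that can buy you an empty structure. Its reputation comes from energized membranes, which you dissolved. Fortunately, it can bind without the gradient. So take your finished protein, add a molar excess, say 100 µM, and wait two hours on ice. And your bigger particle? It might be a borrowed yeast complex, which proves nothing about occupancy or oligomers. Send it for mass spectrometry. Not every lab sees the same behavior, so image with and without that last dose and inspect the site yourself.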